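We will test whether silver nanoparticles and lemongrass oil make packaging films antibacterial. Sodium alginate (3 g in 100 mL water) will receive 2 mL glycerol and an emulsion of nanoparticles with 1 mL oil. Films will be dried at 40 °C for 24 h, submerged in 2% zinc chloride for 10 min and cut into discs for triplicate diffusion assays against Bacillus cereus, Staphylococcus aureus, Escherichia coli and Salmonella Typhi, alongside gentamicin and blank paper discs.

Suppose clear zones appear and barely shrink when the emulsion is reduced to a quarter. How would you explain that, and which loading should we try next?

Disc diffusion was developed with paper, which releases only what you load onto it. Your film needs to be equally inert for its zone to be credited to the emulsion, and a blank paper disc cannot check that. Alginate and glycerol are unlikely culprits, since neither is appreciably inhibitory at the amounts a disc would release. Residual calcium chloride from conventional crosslinking would also matter little, but your films are set with zinc.

Zinc ions are antibacterial, and your bath is about 0.15 M, whereas inhibition typically takes roughly one to several millimolar. Alginate can bind up to roughly 2.5 mmol of zinc per gram, so a disc containing a few milligrams of polymer could carry several hundred micrograms. Unbound salt will diffuse straight out, and bound zinc can exchange with cations in the agar. Spread through half a millilitre of surrounding agar, that could approach 10 mM, enough for a zone. Every film gets about the same zinc dose regardless of its emulsion content.

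A flat response could also arise because zones grow only slowly with dose, particularly when nanoparticles remain trapped and the oil is poorly soluble and partly lost during a day of drying. That may contribute, but poor delivery of those ingredients makes zinc an even likelier source of the clear zones.

I would attribute the zones mainly to zinc from the crosslinking bath, so they would not show that a quarter loading is sufficient or justify a further dilution. The loading to try next is zero, using an alginate and glycerol film given the same zinc treatment, which I expect to produce nearly the same zones. Alongside it, test zero, quarter and full loadings crosslinked with calcium, preferably as lactate or nitrate to avoid precipitating silver chloride. If activity then rises with loading, use silver-only and oil-only films and a direct-contact viable count to choose the formulation.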